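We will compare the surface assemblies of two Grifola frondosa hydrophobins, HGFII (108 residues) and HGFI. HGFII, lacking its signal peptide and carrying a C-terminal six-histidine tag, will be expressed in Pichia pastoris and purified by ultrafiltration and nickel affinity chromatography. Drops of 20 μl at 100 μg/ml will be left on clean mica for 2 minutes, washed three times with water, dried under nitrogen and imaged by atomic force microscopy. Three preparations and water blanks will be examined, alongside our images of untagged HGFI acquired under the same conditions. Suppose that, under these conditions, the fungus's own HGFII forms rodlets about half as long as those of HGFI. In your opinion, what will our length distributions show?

The comparison depends on whether recombinant HGFII assembles like the fungal protein, and the most obvious difference is the six-histidine tag, which HGFI lacks. To change the result, the tag would have to alter rodlet nucleation or elongation enough to erase a twofold difference in length.

That seems unlikely. Rodlet formation depends mainly on the disulfide-stabilised core and the segments between its cysteines, and class I hydrophobins generally tolerate terminal additions, including much larger ones. This tag adds less than 1 kDa, lies outside that core and carries little charge near neutral pH. Some shift in length is possible, but there is no particular reason to expect a doubling. Pichia can also form the disulfides that the fold requires.

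Concentration, contact time, washing and drying all affect rodlet length, and these are matched between the proteins. Tip broadening adds a similar small increment to both, so it will compress the ratio only slightly. The water blanks will reveal drying residues, and the three preparations will show how reproducible the median length is.

I therefore expect rodlets from both proteins, with broad and probably overlapping length distributions. The HGFII distribution should be clearly shifted towards shorter lengths, with a median roughly half that of HGFI.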